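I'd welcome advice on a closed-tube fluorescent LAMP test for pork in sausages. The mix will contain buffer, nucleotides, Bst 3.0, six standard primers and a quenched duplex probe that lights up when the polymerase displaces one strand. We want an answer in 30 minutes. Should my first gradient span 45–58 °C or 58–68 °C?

Whenever amplification and reporting happen together, I ask whether they want different conditions. A separate reporting enzyme that multiplies the signal can be worth protecting at the expense of yield. That is why one-pot LAMP with the nuclease SfaTnpB runs best at about 46–48 °C.

Such a trade requires a second enzyme, and your mix has only Bst. The polymerase opens the probe as it copies, so your fluorescence follows amplification directly. Cooling far below its working range would just slow both.

Use 58–68 °C, and take the temperature that gives the earliest reproducible signal while the no-template controls stay flat.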